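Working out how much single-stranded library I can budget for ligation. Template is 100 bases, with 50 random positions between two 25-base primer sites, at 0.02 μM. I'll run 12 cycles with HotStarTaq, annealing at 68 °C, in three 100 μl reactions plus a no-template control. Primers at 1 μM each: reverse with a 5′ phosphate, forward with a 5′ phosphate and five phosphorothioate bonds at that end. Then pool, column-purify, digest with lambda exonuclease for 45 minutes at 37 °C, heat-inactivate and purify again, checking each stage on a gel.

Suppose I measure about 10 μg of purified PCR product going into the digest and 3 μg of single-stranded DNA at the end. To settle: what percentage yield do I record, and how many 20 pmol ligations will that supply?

I'll follow the strand I want to keep. My 300 μl contains 6 pmol of template and 300 pmol of each primer, capping the product at roughly 19 μg. Ten micrograms of a 100 bp duplex is about 155 pmol, so that is plausible after a column.

Both strands carry a 5′ phosphate, so could lambda exonuclease eat both? The five phosphorothioate bonds should block digestion of the forward strand, while the reverse strand is degraded. Protection would have to fail substantially to matter, and any such loss is already included in my final measurement. The surviving strand keeps its phosphate for ligation. Half the input mass is deliberately destroyed, so my ceiling is 5 μg.

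Could some of the final mass be something else? Released nucleotides absorb at 260 nm, but the second purification should remove them, along with some of my short product. Leftover reverse strand deserves more thought. Twelve cycles can reach plateau here, letting unrelated library strands anneal through their primer sites into bubbled duplexes that may digest less cleanly. To cost me a ligation, contaminants would need to make up roughly 15% of the final mass. That much duplex or partly digested material should show on my gels, so a clean single-stranded band gives me no reason to discount the measurement. I just need the single-stranded conversion of 33 μg/ml per absorbance unit.

I'll record a 60% yield of the theoretical single strand, from 3 μg out of 5 μg, noting that this is 30% of the total input mass. At roughly 31–33 kDa per strand, I have about 90–97 pmol. Each ligation takes about 0.65 μg, so I can budget four full 20 pmol ligations, with roughly 10–17 pmol spare.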